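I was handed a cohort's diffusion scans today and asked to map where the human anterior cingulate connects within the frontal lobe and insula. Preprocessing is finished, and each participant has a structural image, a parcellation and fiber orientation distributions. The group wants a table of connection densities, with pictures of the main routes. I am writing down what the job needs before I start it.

I cannot take an empty cell in this table at face value. To reach the insula or ventrolateral prefrontal cortex, a streamline has to cut across much larger anterior–posterior tracts, and even probabilistic tracking tends to follow those instead.

I will begin with an ordinary run. If the lateral routes appear reliably, I am done. If they are sparse and the orientations in between mostly point front to back, I need to change what the tracker sees.

That means registering the cohort, orientations included, and sampling amplitudes on a few hundred common directions. For each voxel and direction, I will measure the standard deviation over participants. Then, in each person's own space and only in the deep frontal crossing, I will divide amplitude by that deviation. Weak directions that vary little between people gain weight. My second run will keep the original settings.

This remedy has little validation, and none with multi-tissue deconvolution. I will look for selective lateral gains, compare the paths with macaque tracing, and hand over both tables.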